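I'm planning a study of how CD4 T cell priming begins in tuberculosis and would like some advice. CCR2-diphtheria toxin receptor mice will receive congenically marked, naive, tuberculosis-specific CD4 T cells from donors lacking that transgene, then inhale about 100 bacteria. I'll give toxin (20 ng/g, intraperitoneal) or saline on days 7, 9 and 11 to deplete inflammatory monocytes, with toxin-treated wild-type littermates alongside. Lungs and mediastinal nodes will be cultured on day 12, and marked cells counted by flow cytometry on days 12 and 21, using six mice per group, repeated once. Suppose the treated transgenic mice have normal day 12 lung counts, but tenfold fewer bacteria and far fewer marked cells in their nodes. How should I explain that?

Priming in tuberculosis begins in the mediastinal nodes after live bacteria arrive from the lung, typically around days 8 to 11. Toxin on days 7, 9 and 11 covers that window. Normal lung counts on day 12 show that the source of bacteria is intact, so a tenfold deficit in the nodes points to impaired carriage. Less antigen in the nodes would then mean less T cell expansion.

The main concern is that some natural killer, dendritic and CD4 T cells also express CCR2 and can be depleted. The marked cells lack the toxin receptor, so they cannot be killed directly even if they turn on CCR2, and treated wild-type littermates cover nonspecific toxicity. Losing host natural killer or effector T cells is unlikely to cut nodal bacteria tenfold, since these cells are not the carriers and tend to restrain infection. Dendritic cells are a more credible contributor because they can carry bacteria. Their loss would affect which CCR2-positive carrier gets the credit, while leaving the transport explanation intact. Recruited monocytes and their progeny are abundant and efficiently depleted in this model, making them the leading candidates.

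It would be a further step to conclude that monocytes themselves present antigen to the T cells. They could simply deliver bacteria and pass antigen to nodal dendritic cells, and the reduced delivery is enough to explain the poor response.

The best explanation is therefore that CCR2-expressing cells, most likely inflammatory monocytes and their descendants, are needed to carry bacteria efficiently from lung to node, and that their depletion reduces or delays priming by limiting antigen supply. Recovery of marked cells by day 21 would favour a delay as monocytes return. Restoring nodal bacteria and T cell expansion with purified, toxin-insensitive wild-type monocytes would confirm the cell type.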